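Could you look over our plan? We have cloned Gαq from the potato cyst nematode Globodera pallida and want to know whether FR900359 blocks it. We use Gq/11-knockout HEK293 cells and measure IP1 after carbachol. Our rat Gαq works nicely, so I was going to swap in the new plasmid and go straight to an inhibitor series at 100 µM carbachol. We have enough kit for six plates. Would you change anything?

Yes, add RIC-8A and M3 plasmids together from your first plate. A straight swap may leave you no signal to inhibit. Neither the chaperone nor extra receptor is sure to help alone, so sequential troubleshooting could make you abandon a pair that works.

1. Per 10 cm dish of 2.8 million cells, combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg empty vector and 24 µg polyethylenimine.
2. Other groups' outcomes are mixed, so test the requirement for your species. Include both single additions and Gαq alone, give all four conditions a partner without Gαq, and keep rat Gαq as an assay control.
3. Two days later, expose 50,000 cells per well to a carbachol series reaching 100 µM, for 40 minutes at 37 °C in LiCl buffer.
4. Subtract unstimulated IP1, and require a dose-dependent excess over the partner in three separate transfections.
5. Take your carbachol dose from that curve, since the highest may not be best. Titrate FR900359, confirm by calcium mobilization and quote each assay's potency separately.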